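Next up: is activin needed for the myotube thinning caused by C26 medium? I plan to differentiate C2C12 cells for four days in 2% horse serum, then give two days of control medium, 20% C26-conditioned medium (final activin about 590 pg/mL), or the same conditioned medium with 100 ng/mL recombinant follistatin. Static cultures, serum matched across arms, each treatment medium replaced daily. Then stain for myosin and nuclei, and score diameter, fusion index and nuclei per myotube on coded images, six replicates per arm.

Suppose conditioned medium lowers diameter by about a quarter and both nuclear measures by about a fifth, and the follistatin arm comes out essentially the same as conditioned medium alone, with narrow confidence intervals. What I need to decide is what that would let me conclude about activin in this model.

A failed rescue is only informative if the blocker was adequate, so I'd start with the dose. Activin at 590 pg/mL is roughly 23 pM, and follistatin at 100 ng/mL is roughly 3 nM. Allowing two follistatins per activin dimer, you have about sixty times the capacity you need, with very tight, slowly reversible binding. Other ligands, activin made by the myotubes, or follistatin degradation would have to consume nearly all of that margin. With daily replacement and no tumor cells present to keep secreting, that is unlikely. An inactive protein lot is also unlikely, and showing that it suppresses activin-induced SMAD2/3 phosphorylation in this medium would document the blockade.

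I also considered follistatin's lack of specificity. It binds myostatin and GDF11 and can enlarge myotubes on its own, which would complicate a positive rescue. Here, though, those effects would push toward thicker myotubes. To hide a real rescue, follistatin would need to cause an opposing loss that happened to match it in diameter and both nuclear measures, which runs against its known activity.

You could therefore conclude that activin is not required for the thinning, or for the reduced fusion measures, caused by 20% C26 medium over these two days. Your confidence interval for follistatin versus conditioned medium alone sets the limit on how much rescue you could have missed. Other components of the medium are evidently enough to produce the effect, with IL-6 family cytokines such as LIF being sensible next candidates. The result leaves open whether activin acts redundantly, causes atrophy at higher concentrations, or matters in tumor-bearing mice, but it is a meaningful negative for this culture model.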